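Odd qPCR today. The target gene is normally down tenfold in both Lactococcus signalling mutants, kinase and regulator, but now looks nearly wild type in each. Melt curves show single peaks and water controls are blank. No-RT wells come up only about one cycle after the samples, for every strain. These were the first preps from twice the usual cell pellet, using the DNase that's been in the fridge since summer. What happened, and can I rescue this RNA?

Your preps almost certainly contain genomic DNA, and the RNA is probably rescuable. A one-cycle gap means roughly half the signal comes from DNA, which can mask a drop in expression. Genomic DNA gives the same melt peak as cDNA, and blank water controls argue against contaminated PCR reagents.

The doubled pellet probably overloaded the extraction or digestion, and the DNase may also have lost activity in the fridge. The same rescue covers both.

1. Get fresh RNase-free DNase and buffer, and keep half of each prep frozen as a reserve.
2. Dilute the RNA to no more than 200 ng/µl. With TURBO DNase, use about 2 units per 10 µg in 50 µl for 30 minutes at 37°C, then add another 2 units for 30 minutes more.
3. Clean up on a column or with the kit's inactivation reagent. Avoid heating in digestion buffer, since divalent cations fragment RNA.
4. Requantify, preferably with an RNA-specific dye, because DNA inflated any absorbance readings. Check for intact 23S and 16S bands.
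5. Run no-RT wells before making all the cDNA. They should be blank or very late. In the final assay, aim for at least five cycles behind the matching samples, which is about 3% DNA signal. Check the mutants especially, since they should have the least transcript.

To find out whether the old DNase is to blame, digest equal aliquots of one prep with the old and new enzyme and compare their no-RT values. If both clear the DNA, overloading was the likely cause.

Discard today's fold changes and cDNA, as subtracting that much background is unreliable and your reference gene may be affected too. If the RNA is degraded or DNA persists, extract again from the usual pellet size, splitting larger pellets across two preps. If clean RNA still gives wild-type levels, check the strains by PCR and confirm the harvest conditions.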